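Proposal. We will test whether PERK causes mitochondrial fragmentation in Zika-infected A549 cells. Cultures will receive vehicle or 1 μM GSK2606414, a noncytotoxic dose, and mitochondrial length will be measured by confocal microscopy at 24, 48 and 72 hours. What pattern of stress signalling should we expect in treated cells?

Review. Dying cells fragment their mitochondria, and although your dose is noncytotoxic, the infection itself kills cells late on, so score only viable ones. I am more troubled that one drug stands in for one pathway, since effects on adjoining machinery then pass for the target's. Bafilomycin, used to stop lysosomal digestion, probably also stalls exit from the Golgi, and so misleads people about where proteins normally go.

Your adjoining machinery is the sensor IRE1α. If it also encourages fragmentation, a late rescue could overstate PERK's role.

Expect PERK phosphorylation to be abolished throughout, and IRE1α phosphorylation to be unchanged at 24 hours but partly reduced at 48 and 72. This is unexplained, and adjusting the dose doesn't disentangle the two. Please blot PERK with phosphorylated and total IRE1α at every imaging time. Don't rely on ATF4 or spliced XBP1, which subside even while the sensors are still phosphorylated. Add PERK depletion to support any late claim.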